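Dear student,

Whenever we name a total after one of its ingredients, we risk crediting that ingredient with the rest.

Microbiologists estimate bacterial polysaccharide by how much Congo red leaves the liquid when a culture is spun down. The antibiotic gentamicin can precipitate the dye by itself, probably because their charges attract, and that loss is recorded as polysaccharide too.

Likewise, an animal cell weighed in liquid can gain mass faster as it enters division. It seems to be building more of itself, yet the excess can come from swelling, possibly as ions enter. In each case the instrument is accurate and the attribution is wrong. Now to your project.

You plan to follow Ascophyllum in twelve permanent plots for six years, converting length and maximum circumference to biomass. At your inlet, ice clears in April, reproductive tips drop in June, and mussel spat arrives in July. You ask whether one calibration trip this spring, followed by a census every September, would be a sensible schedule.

Your total is the distance around a bundle, which increases whatever fills it. Mussels lodged among the shoots would contribute as the precipitated dye and the swelling do. After a strong settlement you would report growth, and after the mussels died, a decline. Moving the census ahead of July is no guarantee, since earlier settlers can persist.

The microbiologist can omit the antibiotic, and the cell biologist can inhibit swelling. You cannot remove your contributor so harmlessly, because its byssus threads bind the shoots, which snap when separated.

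So settle the measurement before booking the spring trip. Maximum circumference will win in calibration, but choose girth 2–3 cm above the holdfast, which you can take in any year. Allow enough tides to measure, harvest, clean and weigh about 200 plants outside the plots. Fit log mass against the log of length times basal girth, and hold tape height and tension constant each September.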